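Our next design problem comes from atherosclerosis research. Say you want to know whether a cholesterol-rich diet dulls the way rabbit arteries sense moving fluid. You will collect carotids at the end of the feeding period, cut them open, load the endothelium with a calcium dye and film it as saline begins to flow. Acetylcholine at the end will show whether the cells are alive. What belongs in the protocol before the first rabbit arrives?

Write down how the animals will be killed, right down to the product name. In opened rat carotids, euthanasia with Pentoject, a brand of sodium pentobarbital, almost abolishes the endothelial calcium response to flow, even after washing. Yet roughly nine cells in ten still answer acetylcholine. That test covers only the receptor and the steps after it, so it passes tissue that barely registers flow.

Whether rabbits share the problem is unsettled, and you should plan as though they might. Think what it would do to your experiment. Both diet groups would look healthy and nearly silent, and you might conclude that cholesterol makes no difference, or that rabbit endothelium ignores shear.

In rats, the default is an approved CO₂ overdose, which leaves the response normal. Euthatal, another pentobarbital brand, also preserves it at 200 mg/kg intraperitoneally, so the word "pentobarbital" in a protocol is too vague. Acceptable killing methods differ between species, so involve your veterinarian. For these rabbits, exclude Pentoject, propose that Euthatal regimen as the first thing to try, and use the same approved method in both diet groups.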